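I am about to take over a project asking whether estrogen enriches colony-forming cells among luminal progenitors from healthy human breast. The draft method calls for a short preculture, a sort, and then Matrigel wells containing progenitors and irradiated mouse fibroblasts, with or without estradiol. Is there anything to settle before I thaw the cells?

Those fibroblasts would be present during treatment. They boost colony-forming frequency even in controls, hiding much of the rough doubling that estradiol produces in denser gels lacking them.

Experience differs from lab to lab, so I'll compare baselines and hormone responses with and without feeders, using one sort at one density. I'll also try PGR, GREB1, H19 and ESR1 jointly at 24 hours, rather than writing cells off over flat PGR and TFF1. I'm changing the draft to 50,000 progenitors per 96-well gel, growing by themselves.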